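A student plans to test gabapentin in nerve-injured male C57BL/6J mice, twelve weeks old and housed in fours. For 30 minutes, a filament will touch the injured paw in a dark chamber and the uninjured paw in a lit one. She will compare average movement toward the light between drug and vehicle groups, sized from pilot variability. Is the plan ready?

A group average speaks for all its members, so ask who they are. If one class of subject cannot show a response, including it drags the estimate toward zero. In this test, sex can create such a class: females may fail to develop avoidance under a protocol that works in males, despite similar total time in light. Mixed cohorts therefore need validating within each sex.

That dilution requires both sexes in the average, however, and every mouse here is male. The plan can run. She should subtract each mouse's percent time in light in the first five minutes from that in the last five, confirm as usual that vehicle mice rise, and report the treatment difference with its confidence interval as a result in males.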